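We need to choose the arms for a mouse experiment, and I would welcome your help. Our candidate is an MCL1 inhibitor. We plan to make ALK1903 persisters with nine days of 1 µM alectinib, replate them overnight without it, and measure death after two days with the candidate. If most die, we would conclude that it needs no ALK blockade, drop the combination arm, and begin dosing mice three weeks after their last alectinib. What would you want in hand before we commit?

I would want to see the candidate kill persisters whose ALK is demonstrably active. Your overnight rest will not provide them. Phospho-ALK in these cells remains low after a day off alectinib and returns by about a fortnight, so a candidate that depends on suppressed ALK could pass your assay and then fail after a long gap.

Start by trying a washout series, with lysates on days 0, 1, 3, 7 and 15. Blot phosphorylated and total ALK, including untreated parental cells and persisters still on drug as references. At the first point where the ratio approaches parental, treat sister cultures with vehicle, candidate, alectinib, or both, and blot spare vehicle wells from that assay. Compare the alectinib response with that of parental cells, because tolerance may have faded during the wait.

If the cells remain tolerant and the candidate kills well alone, you have grounds for the delayed arm. If it kills only with alectinib, build the mouse experiment around overlapping treatment. If tolerance is already lost, the assay no longer speaks for persisters, so keep the combination arm.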